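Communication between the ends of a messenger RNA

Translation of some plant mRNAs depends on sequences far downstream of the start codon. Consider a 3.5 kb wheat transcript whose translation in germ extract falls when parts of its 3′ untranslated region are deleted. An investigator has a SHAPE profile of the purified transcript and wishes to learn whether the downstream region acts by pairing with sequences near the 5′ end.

Profiles of this kind are made by refolding RNA in buffer, acylating its flexible nucleotides and reading the modifications by reverse transcription. They chiefly reflect the most abundant conformation. A contact made only during initiation may leave no trace, with one strand exposed in a loop and the other paired locally. Folding software then penalizes that contact, and neither deeper sampling nor slight parameter adjustment reliably brings it back.

Compute two full-length folds, therefore, one with the reactivities and one without. Allow unlimited pairing distance and sample alternatives in both. Divide distant helices into those common to both folds and those unique to each, and test the most probable from all three groups. Reactivity or a local partner should not disqualify a helix from the unrestrained fold.

Mutate each strand, then combine the changes to restore complementarity. Pairing is supported when the double mutant's translation, relative to wild type, clearly exceeds both singles and their product. How often the extra candidates prove real is unknown, so this check is essential.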